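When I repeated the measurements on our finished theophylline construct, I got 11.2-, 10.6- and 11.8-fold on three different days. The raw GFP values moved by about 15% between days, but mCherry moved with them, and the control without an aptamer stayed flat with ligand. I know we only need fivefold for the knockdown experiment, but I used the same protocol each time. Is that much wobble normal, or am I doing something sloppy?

That much wobble is normal, and nothing here suggests sloppiness. Your three results average 11.2-fold with a standard deviation of 0.6, or about 5%, which is very good for measurements in cells on different days.

A 15% shift in raw GFP is also ordinary, since growth phase, medium and instrument sensitivity all vary a little. The mCherry moved with it, so your normalisation is removing that variation as intended, and the flat control shows that theophylline is not distorting the readout on its own. Even your lowest result is more than twice what you need, so I would report 11.2 ± 0.6-fold (mean ± SD, three independent days) and move on to the knockdown.

Keep the same theophylline concentration, medium and sequence context around the switch, and carry along the control without an aptamer, with and without ligand. Measure the target protein itself if you can, because its fold change may differ from that of GFP. For the first run, take a short time course, as existing protein has to decay or be diluted by growth. A stable protein needs at least three doublings to fall fivefold with a switch like yours.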